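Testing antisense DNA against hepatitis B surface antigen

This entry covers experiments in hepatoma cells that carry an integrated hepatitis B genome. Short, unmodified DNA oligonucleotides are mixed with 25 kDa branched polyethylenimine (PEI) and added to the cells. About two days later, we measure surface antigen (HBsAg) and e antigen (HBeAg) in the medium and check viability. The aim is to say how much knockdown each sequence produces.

1. Include a non-targeting DNA complexed with PEI on every plate. Match it to the candidate in length, strandedness, backbone, dose and PEI-to-DNA mass ratio. This step matters most, because short DNA and branched PEI together can lower secreted HBsAg without targeting anything. PEI alone, naked oligonucleotide and PEI with plasmid all lack this activity, so they cannot supply the baseline.

2. Anticipate a low control reading. At 30-40 nucleotides, expect to lose about half the HBsAg. Expect a dose-dependent loss at 20 nucleotides and none at 10. Ordering another scramble is unlikely to help, since unrelated sequences share the effect.

3. Titrate control and candidate together. Suppression by the longer oligonucleotides can be nearly flat across doses, so using less may not remove it.

4. Calculate specific knockdown as 1 − T/C, where T is the candidate signal and C is the matched control signal. Dividing by untreated cells would credit the sequence with the complex's activity. The formula assumes that the two effects multiply, so also record T and C as percentages of untreated.

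5. Repeat with another carrier, preferably one whose control stays near untreated values. Confirm uptake with a fluorescent oligonucleotide, since failed delivery also gives a clean control.

6. Measure the target RNA. A sequence designed to degrade it should lower it relative to the matched control with either carrier. An isolated HBsAg drop seen only with PEI implicates the complex.

7. Interpret HBeAg and viability cautiously. Both can stay normal during nonspecific suppression. HBeAg can also fall in infection or viral plasmid models, so demonstrate its stability before normalizing to it.

The evidence for these sizes is narrow and comes mainly from one cell line, so measure your own baseline. The mechanism is unproven, and the behavior of linear PEI, siRNA and modified backbones is not established.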